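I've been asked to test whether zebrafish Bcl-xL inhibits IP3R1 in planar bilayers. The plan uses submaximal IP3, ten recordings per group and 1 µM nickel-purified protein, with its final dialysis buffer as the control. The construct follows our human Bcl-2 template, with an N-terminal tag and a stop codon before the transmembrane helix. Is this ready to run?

Imidazole carryover is the obvious concern, but the dialysis buffer control covers that.

What bothers me is that a normally attached protein will be floating free. Attachment keeps partners close and aligned, and losing it can hide their activity. I remember that the carrier domain of a chain-building enzyme can stop supporting product formation when detached, possibly for that reason.

My stop codon removes the attachment to the bilayer, so I could wrongly report that the fish protein leaves the channel alone. I can only suspect this for zebrafish, and comparing both lengths should settle it.

Human Bcl-xL does need its anchor to inhibit IP3R1, by an unproven mechanism, while purified Bcl-2 doesn't. Our template therefore guarantees nothing. I'll start with the complete fish protein and measure its intact mass to catch clipping. Folding won't prove function, so I'll titrate 8–500 nM against Bax-driven liposome leakage, with intact human Bcl-xL as a benchmark. Then I'll record at 0.1, 0.3 and 1 µM alongside the short version.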